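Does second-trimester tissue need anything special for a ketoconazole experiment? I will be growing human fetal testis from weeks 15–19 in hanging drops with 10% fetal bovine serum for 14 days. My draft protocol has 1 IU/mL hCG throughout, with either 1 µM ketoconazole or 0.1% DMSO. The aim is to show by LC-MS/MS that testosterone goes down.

The ingredient to reconsider is hCG. Even at those ages, ketoconazole brings testosterone down in serum-containing culture without it, although only by about a third. With hCG throughout, you may see no clear difference. That warning rests on little evidence, and it could reflect either stimulation offsetting a partial enzyme block or simply variable samples. Different labs also get different answers, so test both conditions yourself.

Set up your two treatments once with hCG and once without, spreading replicate fragments from each of at least three fetuses across all four groups. Change the medium every 48 hours and measure early and late samples separately, because a 14-day pool can hide controls that stop producing. For each fetus, divide ketoconazole testosterone by that of the matching DMSO group, subtract the ratio from one and multiply by 100. Compare these percentages, rather than asking which condition reaches significance.

Keep hCG as the more physiological option if suppression is at least as good with it. If suppression is poorer and controls hold up without it, remove it from your base medium.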